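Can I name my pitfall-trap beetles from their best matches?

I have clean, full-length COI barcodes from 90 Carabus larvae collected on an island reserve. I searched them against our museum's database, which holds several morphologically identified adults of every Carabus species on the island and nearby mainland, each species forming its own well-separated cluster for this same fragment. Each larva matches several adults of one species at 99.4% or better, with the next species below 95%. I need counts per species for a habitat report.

Yes, use the best matches and make your counts.

A top hit misleads when the reference bears the wrong name, particularly if the true species has no correctly labelled sequence to compete with it. That can happen even with a 100% match to a complete mitogenome. With references of unknown standing, you would therefore check that the amplified region groups with independently identified members of the named species, and that all plausible alternatives are represented.

Your museum's database already meets both conditions. Its names come from adult morphology, it covers the candidates, and the very fragment you sequenced separates them. Rebuilding it would add nothing, so follow the ordinary routine.

1. Confirm that primers and poor-quality ends were trimmed, and that each barcode translates without internal stops under the invertebrate mitochondrial code.
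2. Check that your extraction and PCR blanks were negative.
3. Make sure each reported alignment spans nearly the whole query, so that the percentages are comparable.
4. Give each larva the name of its best match. Record the voucher number, identity, coverage and identity to the next species.
5. Add up the larvae by species, trap and habitat. If trapping effort differed, also divide the counts by trap-days.
6. State the database version and search settings in your report, and store the larvae and extracts as you normally would.

Your figures are what a straightforward identification looks like, with several close matches under one name and a clear drop to the next. If a later catch includes a larva that falls outside all the clusters, leave that one provisional and look into it separately. Nothing you describe in this batch calls for a second marker or further reference work.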